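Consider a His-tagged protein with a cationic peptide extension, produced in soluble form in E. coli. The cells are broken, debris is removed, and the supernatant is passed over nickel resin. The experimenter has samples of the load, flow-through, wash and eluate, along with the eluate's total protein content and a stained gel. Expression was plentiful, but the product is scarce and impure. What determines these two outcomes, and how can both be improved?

The decisive step is to incubate unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, so that more target can bind. The reason follows from a mass balance.

Let T be the soluble target loaded, f the fraction retained through washing and then eluted, and C the host protein eluted. Then:

Yield = fT

Purity = fT / (fT + C)

A small f depresses both. Immediate loading assumes that solubility puts f near one, but cationic fusions often escape, possibly through masked tags, soluble aggregates or attachment to host proteins. Harder washing lowers C without restoring yield, and removing nucleic acids need not restore binding. The procedure therefore aims to raise f.

1. Prepare lysate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Set aside an untreated control.
2. Add one part 2% sarkosyl in matching buffer to nine parts lysate, since 2% × 1/10 = 0.2%. Incubate as above with gentle mixing.
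3. Clear at 15,000 × g and 4°C for 45 minutes, and pass through 0.45 µm and then 0.22 µm filters.
4. Apply to the resin and wash with the Tris and salt buffer.
5. Elute along a linear gradient into that buffer supplemented with 500 mM imidazole and 0.2% sarkosyl.
6. Dialyze away the detergent, for example against 166 mM sodium bicarbonate pH 8.0.

To test whether f rose, compare both portions' flow-through and wash by Western blot, and estimate fT as total eluted protein multiplied by fractional purity. Only functional target is useful, so also examine clipping, aggregation by dynamic light scattering, and activity per mole.

The mechanism is unproven, few scaffolds have been examined, and the effects of detergent and waiting have not been separated. If f is already near one, there is little to recover, and proteins sensitive to detergent or proteolysis may be harmed.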